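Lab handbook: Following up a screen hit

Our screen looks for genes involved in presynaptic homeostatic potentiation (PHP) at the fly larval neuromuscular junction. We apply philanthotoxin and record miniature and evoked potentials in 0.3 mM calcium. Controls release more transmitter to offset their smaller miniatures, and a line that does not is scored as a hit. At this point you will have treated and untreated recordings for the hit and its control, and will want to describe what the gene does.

Most people would first add larvae, confirm normal baseline transmission and try a muscle-specific knockdown. None of these establishes an induction defect. PHP can be induced normally yet go unexpressed in low calcium, so even a complete block can disappear at physiological calcium.

1. **Repeat the assay at 1.5 mM calcium.** This is the step most likely to change your conclusion. Include treated and untreated groups of both genotypes, and keep magnesium constant. Use two-electrode voltage clamp, because large potentials sum nonlinearly and can hide a deficit.

2. **Calculate quantal content.** Divide mean evoked amplitude by mean miniature amplitude, then compare treated with untreated muscles within each genotype and concentration. If miniatures halve, full compensation doubles quantal content. Recheck baseline release, since a reduction may show only in high calcium.

3. **If the two concentrations disagree, add 0.5, 0.7 and 1.0 mM.** The transition can be abrupt and needs locating in our saline.

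4. **Incubate with toxin at 0.3 mM, switch to 1.5 mM and record immediately.** Full compensation argues that induction worked in low calcium. Speed matters because induction takes only seconds to minutes and could happen after the switch.

5. **Cross-check in a GluRIIA mutant background.** Here PHP is induced chronically in the living larva, so compensation in high but not low recording calcium points to expression.

6. **Match the claim to the evidence.** If the hit fails throughout while controls compensate, call the gene required across that range, leaving the stage open. If PHP recovers and the switch supports intact induction, report that losing the gene makes expression calcium-sensitive. With screen data alone, state the concentration and say that induction and the physiological requirement are untested.

Keep hits that recover, because normal PHP works across this range. Evidence for recovery comes from one pathway, its mechanism is unknown, and other mutants fail at both concentrations, so test every line.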